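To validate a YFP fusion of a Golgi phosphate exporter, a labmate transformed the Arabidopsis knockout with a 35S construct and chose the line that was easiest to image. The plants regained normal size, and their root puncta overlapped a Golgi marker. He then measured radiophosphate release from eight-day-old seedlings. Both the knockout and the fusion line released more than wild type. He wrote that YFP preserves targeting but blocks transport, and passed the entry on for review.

The entry's conclusion does not follow, because too much exporter can raise efflux as much as having none. In the knockout, phosphate apparently stays in the lumen and is secreted. In a strong overexpressor, a little protein can reach the plasma membrane, where it probably releases phosphate directly, even though growth is rescued and most fluorescence is in the Golgi. The first step below matters most.

1. Make at least two independent knockout lines carrying the fusion under its native promoter. Measure transcripts relative to wild type, and assay these lines together with wild type, the knockout and the 35S line.

2. Give seedlings tracer for roughly two hours, rinse them cold and sample release into medium with unlabeled phosphate. Fractional efflux equals medium counts / (medium counts + tissue counts).

3. Measure sulfate or nitrate release in every line. If it is unchanged, general leakiness is unlikely.

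4. Image native-promoter and 35S roots at identical settings with an outline stain, searching specifically for a dim rim. Protoplasts with a plasma membrane marker are an alternative.

5. Compare 100 micromolar brefeldin A with solvent alone. The knockout's excess release should disappear, while release through protein already at the surface should be less affected. The latter prediction is untested, and the drug disrupts other trafficking, so use this only as support.

6. As a separate gain-of-function test, express the 35S construct transiently in wild-type leaves against empty vector. Extra release there cannot reflect a failure to complement.

If the native-promoter lines release normal amounts, the fusion works. Phosphate-specific excess and a surface rim in the 35S line would then point to active protein that is partly misplaced. That explanation is indirect, and the expression level at which the effect begins is unknown, so simply picking a somewhat dimmer 35S line would not settle the matter.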